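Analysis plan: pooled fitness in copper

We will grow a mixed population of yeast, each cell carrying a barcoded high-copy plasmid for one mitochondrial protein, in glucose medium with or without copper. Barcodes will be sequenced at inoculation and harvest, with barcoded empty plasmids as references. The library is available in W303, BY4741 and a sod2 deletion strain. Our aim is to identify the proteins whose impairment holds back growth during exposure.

The BY4741 pool will provide the primary analysis, because its mild Hap1 defect can expose benefits that stay hidden in robust W303. Deeper sequencing cannot recover a growth advantage that the host never shows. We will exclude the sod2 pool, where extra iron-sulfur protein can become harmful. Each gene's score will be its log2 barcode change relative to empty plasmids in copper, minus the same quantity without copper. Hits absent from W303 will be retained and tested there with weakened alleles. Because this reasoning rests on ferredoxin alone, we will first pilot that gene in both backgrounds.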